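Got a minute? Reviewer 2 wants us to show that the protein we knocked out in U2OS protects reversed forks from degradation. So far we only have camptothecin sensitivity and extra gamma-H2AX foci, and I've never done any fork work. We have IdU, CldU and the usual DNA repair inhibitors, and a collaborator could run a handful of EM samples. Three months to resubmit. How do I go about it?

Use a DNA fiber assay to show degradation, then test whether it depends on fork reversal. Three months is tight but workable.

Label parental and knockout cells with 25 µM CldU for 20 minutes, wash three times with warm medium, and label with 250 µM IdU for 20 minutes. Wash again, then harvest immediately or after five hours in 4 mM hydroxyurea (HU). Lyse about 2,000 cells on a slide, tilt to spread, fix in 3:1 methanol/acetic acid, and denature in 2.5 M HCl for an hour. Stain with the anti-BrdU clones BU1/75 (rat, for CldU) and B44 (mouse, for IdU).

Score at least 150 two-color fibers per condition, blinded, in three independent experiments. Protected forks give IdU/CldU ratios near 1, while degradation typically gives 0.5 to 0.7. Spend the first three weeks getting this working with BRCA2 siRNA as your positive control. Spreading is the fiddly part, so ask someone to show you and make spare slides.

Over the next five weeks, test whether the ratio recovers with 50 µM mirin during HU, which implicates MRE11, and with SMARCAL1 or ZRANB3 depletion, which implicates reversed forks. Include re-expression of your protein, or at least a second knockout clone. If mirin fails, try DNA2 depletion, since some protection factors block that route instead.

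Book the EM now and send samples once the fiber phenotype holds, because analysis can take weeks. I'd prioritize HU-treated parental cells, knockout cells, and knockout cells with mirin, adding untreated controls if there is room. Fewer reversed forks in the knockout, restored by mirin, would strongly support the claim, provided mirin also rescues shortened fibers under the same treatment. You need both because mirin can also suppress gaps behind forks and might steer forks toward reversal, so EM rescue alone can't tell degraded reversed forks from ones that rarely formed. If EM runs late, the genetic rescue often satisfies reviewers.

Your current phenotypes could also reflect a repair defect. If BRCA2 depletion causes degradation and your knockout doesn't, report that, check RAD51 foci, and soften the claim. Order the antibodies and siRNAs this week.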